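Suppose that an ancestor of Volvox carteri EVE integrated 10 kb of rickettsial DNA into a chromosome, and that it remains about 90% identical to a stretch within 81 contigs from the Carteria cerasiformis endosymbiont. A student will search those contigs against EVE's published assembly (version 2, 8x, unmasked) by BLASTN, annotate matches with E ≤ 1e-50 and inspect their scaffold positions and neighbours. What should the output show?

The output should show a strong match totalling about 10 kb at roughly 90% identity, with an E-value at or near zero, between the endosymbiont sequence and an EVE nuclear scaffold. It may appear as several adjacent alignments if insertions, assembly gaps or contig ends interrupt it. Annotation should reveal rickettsial genes, possibly decayed, with ordinary intron-containing algal genes or repeats as neighbours.

At that identity, even a few hundred bases would pass 1e-50, and an 8x unmasked assembly should contain nearly all of the insert. Any separate matches to conserved ribosomal RNA genes can be recognized during annotation.

Bacterial contamination could mimic a transfer, but it would require rickettsial DNA in the sequenced material and would usually form separate, wholly bacterial scaffolds. Placing it between algal neighbours would require false joins as well. Here the DNA really is integrated, so reads and mate pairs should span both junctions. The student should therefore find a rickettsial block embedded in algal sequence, as expected from horizontal transfer.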